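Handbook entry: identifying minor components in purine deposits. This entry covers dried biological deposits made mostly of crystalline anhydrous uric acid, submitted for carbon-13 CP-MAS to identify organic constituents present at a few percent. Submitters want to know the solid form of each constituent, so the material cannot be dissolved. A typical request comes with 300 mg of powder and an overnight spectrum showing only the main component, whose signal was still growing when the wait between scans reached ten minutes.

1. Ball-mill a portion dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes, keeping the rest untreated. Weigh out sample mass × (134.45/M) × 0.016/0.984, where M is the mean molar mass. For uric acid, that is 1.3 mg per 100 mg. Paramagnetic copper can shorten proton T1 from many minutes to around a second without solvent, offering up to roughly thirtyfold better signal-to-noise. A second night of averaging gains only about 40%.
2. Compare powder diffraction patterns of both portions, because hydrates, metastable forms and copper-reactive compounds may not survive. If new peaks or a halo appear, mill fresh material more gently.
3. Measure T1 by saturation recovery over 0.01–30 s, adding a few much longer delays to expose poorly doped material. If recovery stays slow, increase milling or copper, then recheck diffraction and linewidths.
4. Recycle at 1.3 times T1, which maximizes sensitivity per hour.
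5. Confirm assignments on untreated material, for example by Raman microscopy. Diffraction can miss changes in minor constituents, and these settings are unproven for biological deposits.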